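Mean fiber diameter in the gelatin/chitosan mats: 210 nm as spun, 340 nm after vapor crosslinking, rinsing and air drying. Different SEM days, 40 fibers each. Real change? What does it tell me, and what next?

It's very likely real. A 62% increase is far beyond normal SEM calibration drift, and gelatin/chitosan fibers commonly thicken with this treatment. They take up water during vapor crosslinking and rinsing, then flatten and fuse as they air dry. Width seen from above therefore overstates any gain in material. The main uncertainty is sampling, since 40 fibers from one spot or one mat don't represent independent preparations. Coating differences would usually explain only 10 to 20 nm.

The result tells you the fibers softened at some stage, but doesn't by itself mean crosslinking failed. Look at your existing images first. Distinct fibers with open pores and some welded junctions are usually fine for culture. Ribbons, webbing and closed pores suggest too much moisture or too little crosslinking. A second peak near 420 nm would hint that you're measuring fused pairs.

Next, split one mat four ways: as spun, crosslinked only, rinsed and air dried, and rinsed then taken through graded ethanol and HMDS or critical point drying. Coat and image them together, measuring about 100 fibers across at least five fields each. Repeat on three mats if you plan to report it, treating each mat as one replicate.

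If the jump appears before rinsing, humidity in the chamber is responsible, so try shorter exposure or put the crosslinker in a less watery solution. Recheck stability afterward, since milder crosslinking can leave fibers soluble. For thin mats, another option is to spin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and crosslink them together. The PVP seems to take up moisture in place of the fibers above, collapsing into a film that rinses away. This is a method for plain gelatin and may not carry over to your blend, so run an unbacked mat alongside.

If the jump appears only with air drying, it's mostly a drying artifact, and you can just change your SEM preparation. If both rinsed samples thicken, crosslink longer, and consider neutralizing residual acid with dilute sodium hydroxide in ethanol before rinsing, since chitosan salts swell and dissolve in water.

If the pores remain open after a soak in medium at 37°C for your planned experiment length, I'd keep the process and report both diameters. The processed value is more relevant to cells, although the hydrated fibers will probably be wider still.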